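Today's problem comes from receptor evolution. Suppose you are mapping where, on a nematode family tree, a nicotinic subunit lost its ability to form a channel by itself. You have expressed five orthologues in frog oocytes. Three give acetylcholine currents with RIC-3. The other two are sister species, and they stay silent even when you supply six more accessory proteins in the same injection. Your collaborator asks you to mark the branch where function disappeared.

Your branch assignment is only as good as those two zeros, and you have not yet earned them. It feels as though you gave the subunits every chance. But helpers that rescue a receptor separately can silence it together, perhaps because an incomplete, overexpressed set upsets assembly. You could be mapping a property of your injection mixture.

So go back to each silent subunit plus RIC-3. Add NRA-2 to one group, NRA-4 to another and EMC-6 to a third. Yes, separate even the supposed partners. Include the baseline and a working orthologue, and test a dozen or more oocytes per group with 100 µM acetylcholine, side by side, through at least day three. Repeat any rescue in another batch, and accept a combination only if it exceeds the best single addition. If all the singles fail, try pairs with total RNA matched.

We know this behaviour from very few receptors, so check both species. Even a small reproducible current removes that species from your loss column. Continued silence earns only the label "no current detected under these conditions."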